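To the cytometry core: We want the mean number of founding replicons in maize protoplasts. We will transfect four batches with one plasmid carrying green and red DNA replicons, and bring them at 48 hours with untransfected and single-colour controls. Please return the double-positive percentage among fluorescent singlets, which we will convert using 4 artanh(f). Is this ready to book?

Spectral spillover is what people generally fear, and your single-colour controls let us compensate for it.

We would change the export, though. Your analysis declares two things equal without measuring them, and any real difference will be booked to the quantity you estimate. This is probably why dengue prevalence can be overestimated by methods that assume patients' blood profiles carry over between hospitals.

You are declaring that green and red found equally often. If they don't, the double-positive quadrant thins out, and you will infer too few founders. In one plant DNA virus system, replicons delivered on the same plasmid can split so unevenly that one supplies 13–32% of founders, and the estimate can fall by half. We don't know whether yours will, and that percentage alone cannot tell us.

Please request green-only (G), red-only (R) and double-positive (B) event counts for every batch. The green mean is ln(1 + B/R), the red mean is ln(1 + B/G), and comparing them tests the equality. Use their sum as your founder number. With that change, go ahead and book, and we will acquire until the smaller single-colour quadrant is well populated.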